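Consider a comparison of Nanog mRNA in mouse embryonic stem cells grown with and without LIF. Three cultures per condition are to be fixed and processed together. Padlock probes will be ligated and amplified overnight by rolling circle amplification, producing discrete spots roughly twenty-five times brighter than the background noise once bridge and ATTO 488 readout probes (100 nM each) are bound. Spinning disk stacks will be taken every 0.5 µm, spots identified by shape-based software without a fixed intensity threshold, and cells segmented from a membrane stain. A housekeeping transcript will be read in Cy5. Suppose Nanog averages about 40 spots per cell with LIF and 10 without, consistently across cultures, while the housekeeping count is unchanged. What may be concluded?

Each padlock probe that is successfully ligated and amplified yields one compact DNA product carrying many readout sites, so the number of spots in a cell tracks the number of target transcripts. Only a fraction of transcripts are detected, but cultures processed together should share roughly the same efficiency. The unchanged housekeeping count supports this, arguing against a general difference in permeabilisation, amplification or segmentation.

With no fixed intensity threshold, could the software be counting noise as spots? That would matter if real spots were faint enough to resemble random fluctuations. These stand roughly twenty-five times above the noise, and a true spot has a compact shape that generally persists into neighbouring planes at 0.5 µm spacing, which pixel noise rarely imitates. The two should be easy to separate. Any occasional false spots would also be added about equally to both conditions, slightly shrinking the ratio, so they could not create a gap of 30 spots per cell.

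The difference is consistent across three cultures per condition, which are the appropriate units of replication. Its direction also fits the role of LIF in maintaining the pluripotent state, in which Nanog is highly expressed.

We may conclude that cells grown with LIF contain, on average, about four times as much Nanog mRNA as cells grown without it, a fall of roughly 75% in the absence of LIF.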